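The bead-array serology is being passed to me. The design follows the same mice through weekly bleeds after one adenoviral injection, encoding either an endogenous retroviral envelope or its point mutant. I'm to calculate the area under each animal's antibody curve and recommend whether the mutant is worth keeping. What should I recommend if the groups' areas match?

Every point on those curves comes from the same adenoviral injection, so extra bleeds still test only one format. In mice, a HERV-K envelope mutant that ties in adenovirus, even across doses, can raise stronger antibody responses as mRNA or adjuvanted protein. Matching areas would leave our question open.

I'd need about ten fresh mice per construct, primed and boosted intramuscularly with 1.5 µg of lipid nanoparticle mRNA. I'll recommend keeping the mutant until I've compared sera from those mutant and wild-type groups.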